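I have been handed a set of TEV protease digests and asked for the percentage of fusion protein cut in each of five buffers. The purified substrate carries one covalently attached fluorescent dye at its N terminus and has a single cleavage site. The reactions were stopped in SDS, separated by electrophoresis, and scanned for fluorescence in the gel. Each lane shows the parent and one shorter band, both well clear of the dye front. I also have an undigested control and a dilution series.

I would normally divide product signal by the sum of product and parent, which goes wrong if the two give unequal signal per molecule. That is a real possibility on a Western blot, where an antibody can favor one form even though both contain its epitope. There I would want an independent measurement of the same fragments first.

These signals come directly from a terminal dye in the gel. Each parent has one dye, each cut leaves one labeled product, and no antibody or transfer is involved. I can use the ordinary calculation.

I will confirm linearity from the dilution series, subtract local background, and check the undigested lane for product already present. Then I will calculate percentage cut = 100 × P/(P + U), where P is product fluorescence and U is uncut fluorescence. I should not divide by mass, because a longer chain carries no extra dye. The unlabeled piece needs no counting either, since its partner already records that cut. I will report the five percentages as they stand.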